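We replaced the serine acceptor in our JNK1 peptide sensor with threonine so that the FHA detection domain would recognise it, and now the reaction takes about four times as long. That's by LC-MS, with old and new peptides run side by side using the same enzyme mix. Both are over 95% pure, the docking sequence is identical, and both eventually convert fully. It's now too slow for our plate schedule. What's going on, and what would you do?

The threonine itself is almost certainly the cause. JNK, like many Ser/Thr kinases, generally phosphorylates serine faster than threonine in the same context, and fourfold is a plausible penalty. Your side-by-side comparison and full conversion argue against bad enzyme or peptide. FHA domains need phosphothreonine, so I'd keep it and recover the speed elsewhere.

For the next plate, use four times as much JNK1. Run 1x, 2x and 4x first to confirm that the rate scales, and if you're testing inhibitors, keep the enzyme well below the IC50s you need to measure. Moving from room temperature to 30 °C should also help, as will raising ATP if it's subsaturating, although that weakens ATP-competitive inhibitors. Check how much product you really need, too, since 10 to 20% conversion may give a good FHA signal within your existing schedule.

If extra enzyme is too expensive, order a few variants with different flanks, since good flanks can outweigh the threonine penalty. Try proline at -2 if it isn't there already. Keep the +1 proline for JNK and the +3 residue for FHA recognition. If the acceptor is N-terminal to the docking motif, try it on the C-terminal side, where JNK1 tends to work much faster. If it's already about 13 to 43 residues downstream, respacing is unlikely to gain much. These patterns may not hold for every substrate, so compare initial rates by LC-MS, then confirm that the phosphorylated winner still binds the domain.

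Failing that, return to serine and detect it with a phospho-specific antibody or an ADP assay, which restores the original rate at the cost of revalidating the readout.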